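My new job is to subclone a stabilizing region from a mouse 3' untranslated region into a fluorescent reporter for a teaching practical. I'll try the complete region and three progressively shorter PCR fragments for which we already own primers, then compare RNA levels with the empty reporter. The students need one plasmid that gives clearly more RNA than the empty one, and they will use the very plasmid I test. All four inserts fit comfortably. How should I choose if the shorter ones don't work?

Would failed short fragments oblige me to cut further? They would if I were locating a boundary or saying that the missing RNA was required. A retroviral stability element shows why: in chicken cells it loses activity over several 3' truncations and regains it when an entire flanking hairpin is removed. For mapping, I would therefore go past the neighbouring structure and use the shortest active fragment to define the edge.

But the class only needs a plasmid that works, and every insert fits. Finding a smaller active piece would change nothing about the practical. Nor am I moving a trimmed piece to a new site, where I would want its flanks, since the students get the same construct I assay.

I'll transfect the four candidates and the empty reporter in replicate, normalize RNA to a cotransfected control, and sequence the chosen plasmid. Its label will simply say that it contains a stabilizing fragment. I'll stop at the last construct that works reliably, even if that is the complete region, and prepare it for the class.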